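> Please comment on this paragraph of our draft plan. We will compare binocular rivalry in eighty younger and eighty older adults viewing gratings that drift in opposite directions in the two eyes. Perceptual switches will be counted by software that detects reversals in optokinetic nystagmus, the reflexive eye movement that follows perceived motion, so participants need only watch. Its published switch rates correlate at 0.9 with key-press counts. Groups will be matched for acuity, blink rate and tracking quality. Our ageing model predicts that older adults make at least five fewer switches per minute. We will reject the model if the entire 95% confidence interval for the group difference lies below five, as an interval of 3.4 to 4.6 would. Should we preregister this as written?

The rejection rule depends on an absolute difference of five perceptual switches per minute, whereas the measurement is detected eye-movement reversals. The question is whether these share a scale in both age groups.

Acuity, blinking and tracking quality are matched, so they are unlikely to create the difference. Passive viewing removes age differences in key pressing. Precision is also adequate if the interval is as narrow as 3.4 to 4.6, but that interval covers only sampling error.

The correlation of 0.9 does not establish the scale. Software that consistently finds four of every five switches could correlate almost perfectly with key presses. True rates of twenty and fifteen would then become sixteen and twelve, turning a difference of exactly five into four. The example interval would reject a correct model, even with identical software performance in both groups.

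Performance may also differ because of the effect being studied. Faster switching means shorter percepts, and a detector needs some stretch of slow eye movement to establish each new direction. Younger adults could therefore lose a larger share of their switches, compressing the difference further. In the other direction, optokinetic responses tend to weaken with age, which could hide switches in older adults and enlarge it. Matching tracking quality addresses neither, and there is no reason to assume that they cancel.

The size of the bias is unknown, but the stated validation clearly cannot exclude enough to reverse the verdict. A uniform undercount of just 8% would bring the corrected upper limit from 4.6 to five.

The paragraph should therefore not be preregistered as written. Add a replay block in both groups, in which the stimulus physically changes direction at known times, with rivalry-like durations that include brief episodes and gradual transitions. Use it to estimate missed and false detections by duration and age. Because replay may be easier to score than rivalry, specify a margin for remaining error, and reject the model only if the corrected interval, including calibration uncertainty and that margin, lies wholly below five.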